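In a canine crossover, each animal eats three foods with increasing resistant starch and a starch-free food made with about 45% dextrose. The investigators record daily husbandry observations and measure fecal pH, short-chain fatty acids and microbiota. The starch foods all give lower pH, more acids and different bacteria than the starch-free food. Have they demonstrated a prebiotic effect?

Check stool quality on each diet before reading any fermentation result.

**1. What should that check include, and why?**

Tabulate stool scores, aiming for 3.5–4 where 1 is liquid and 5 is hard, alongside fecal dry matter, intake and weight change. This much dextrose can cause diarrhea, probably osmotic. A sick control could produce the entire pattern without any benefit from starch.

**2. Suppose the control stools were liquid. Can a moisture correction save the comparison?**

No. Dividing wet acid concentration by the dry matter fraction accounts for dilution, but the sample still came from a disturbed gut. Report diarrhea as the likely cause of the differences.

**3. Which comparisons would remain informative?**

Compare every pair of tolerated foods, using resistant starch measured in the finished products. Between roughly 0.5% and 2%, total acids and microbiota may barely change, which leaves benefits at other doses possible. Laboratories disagree, and no safe dextrose level is established, so verify tolerance in your own dogs and pilot any replacement control.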